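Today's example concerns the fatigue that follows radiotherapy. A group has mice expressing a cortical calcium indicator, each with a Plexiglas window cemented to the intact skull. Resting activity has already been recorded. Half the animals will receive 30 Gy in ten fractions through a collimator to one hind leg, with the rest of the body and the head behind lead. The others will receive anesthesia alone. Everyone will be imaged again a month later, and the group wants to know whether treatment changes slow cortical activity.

Can we compare each mouse with its own baseline? Recall when that goes wrong. A course of X-rays delivered through a cemented Plexiglas window can degrade its optical quality, making healthy cortex look quieter. Shams cannot correct for this, because their windows receive no dose. The evidence is limited, but it is reason enough, in cranial work, to irradiate first, implant later, and compare against a separate unirradiated cohort.

Now look at where this beam goes. It is confined to a leg, and the head is shielded. The window receives a negligible dose, so there is no reason to give up the baseline.

We therefore proceed as planned. Image again at the same illumination and camera settings, make the routine image quality checks, and correct for hemoglobin absorption. For each mouse, calculate the logarithm of follow-up power divided by baseline power in your chosen frequency band. Then compare those values between treated and sham animals. Pairing removes stable differences among mice, while the shams account for anesthesia and the ordinary aging of animals and implants.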